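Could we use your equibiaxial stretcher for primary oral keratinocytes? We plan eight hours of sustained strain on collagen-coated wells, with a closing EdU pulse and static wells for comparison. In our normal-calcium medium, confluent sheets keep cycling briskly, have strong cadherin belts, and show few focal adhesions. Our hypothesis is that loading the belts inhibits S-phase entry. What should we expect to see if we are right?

People often fear that confluent primary cells are too quiet to show a decrease, but yours keep cycling. The difficulty is that our instrument is less selective than your hypothesis. A broad stimulus can recruit an opposing pathway along with the intended one, so a correct idea can yield a flat result.

In your wells, the opponent would be focal adhesion kinase (FAK), a growth promoter activated through the collagen contacts. Stretch can turn it on in carcinoma sheets that have almost no visible adhesions, which is probably why their junctional inhibition can go unseen. You too might find little change and abandon a sound hypothesis. This isn't found consistently between labs, and needs checking in keratinocytes under equibiaxial strain.

Please bring enough wells to compare strained and static cells both in vehicle and under FAK inhibition. Dose two hours before we start and maintain it through the pulse, taking 10 µM PF-573228 as a first guess. We'll stain extra wells to see whether strain increases phospho-FAK and the dose suppresses that. Bring control and α-catenin knockdowns as well, both to receive inhibitor. If you are right, strain should reduce labelling in the inhibited controls, and α-catenin depletion should weaken or abolish that reduction.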